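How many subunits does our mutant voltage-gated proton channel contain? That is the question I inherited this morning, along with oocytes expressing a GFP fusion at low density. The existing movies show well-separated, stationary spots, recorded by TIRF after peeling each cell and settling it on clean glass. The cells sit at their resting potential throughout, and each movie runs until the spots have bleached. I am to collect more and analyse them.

A voltage-gated channel in membrane lying against glass makes me pause over the mounting. The narrow gap there has a high resistance, so during a voltage step the imaged patch lags behind the command. If I were timing responses to steps, I would support it on a polyethylenimine cushion.

But these cells stay at rest, and I am only counting bleaching events. There is no commanded voltage to lag behind. Close contact actually helps by keeping the spots still and brightly illuminated, so I will keep using clean, uncoated glass.

I will select isolated, immobile spots, subtract local background and count the downward steps in each intensity trace. Uninjected oocytes will show me how many spots are background. Since some GFP never fluoresces, I will fit the counts to a binomial distribution, allowing for the fact that complexes with no fluorescent subunit go unseen. Wild-type channels imaged under identical conditions will give me the reference for deciding whether the mutation changes assembly.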